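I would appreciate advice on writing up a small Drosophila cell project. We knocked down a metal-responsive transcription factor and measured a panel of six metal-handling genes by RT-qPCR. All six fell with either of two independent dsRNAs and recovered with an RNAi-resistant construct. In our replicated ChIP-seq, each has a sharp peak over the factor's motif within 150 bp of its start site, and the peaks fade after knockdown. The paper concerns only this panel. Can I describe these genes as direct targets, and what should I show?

Yes, describe them as likely direct, using the ordinary combination of binding and expression evidence.

The trouble with this kind of comparison comes when someone interprets an absent peak. Some occupied sites, including ones close to start sites, escape ChIP, so a dependent gene with a nearby motif and a flat track has to stay open pending an independent test. All six of your genes have peaks, and you make no claim about the rest of the genome. Nothing in your conclusion rests on a negative.

For the figure, plot ChIP and input coverage at each promoter, marking the motif and transcription start. This lets readers distinguish your focused peaks from the broad signal that heavily transcribed genes can produce. Add the knockdown tracks to demonstrate specificity. Alongside them, show expression for both dsRNAs and the rescue.

You do not need another ChIP dataset or a crosslink-free binding map. Motif mutation would be the next experiment only if you wanted to claim that a particular site is required. Go ahead with the write-up.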